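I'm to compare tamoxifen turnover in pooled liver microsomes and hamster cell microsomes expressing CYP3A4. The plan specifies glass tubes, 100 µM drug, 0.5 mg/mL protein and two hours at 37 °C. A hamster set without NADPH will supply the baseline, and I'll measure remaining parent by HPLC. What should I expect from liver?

I'd be naming a whole disappearance after one process, using a blank made of different material. Whatever that blank fails to reproduce gets added to the answer. Food fermentations go wrong this way: digested food brings acids that a water control lacks, and bacteria get credit for making them.

Here the extra is drug lost without metabolism. Nobody knows why, but liver microsomes can lose about half their tamoxifen without NADPH, while hamster microsomes lose much less. So I expect liver to look active even if it does nothing.

Glass and matched protein won't prevent backgrounds differing by tens of percentage points. The borrowed control could create all the turnover, so I can't use it even provisionally. I'll incubate each preparation with and without NADPH, include a microsome-free blank, and sample at zero and two hours. Within each preparation, I'll divide the difference in remaining parent by starting parent. If that falls within replicate scatter, I'll call depletion unresolved and quantify metabolites against authentic standards.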